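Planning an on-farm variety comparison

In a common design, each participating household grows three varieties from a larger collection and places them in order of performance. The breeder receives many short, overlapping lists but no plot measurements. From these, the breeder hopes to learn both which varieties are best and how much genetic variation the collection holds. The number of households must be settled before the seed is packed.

Allow about 30 farms per variety if the genetic standard deviation (SD) should be less than twice the residual SD, and be prepared for more than 100 otherwise. Large differences seem easier to measure, but an entry that is hardly ever beaten could be ahead by almost any distance. The same uncertainty affects persistent losers. Both get negligible weight, so the estimated spread shrinks even while the order stays accurate.

The analysis has two stages. A Thurstonian model with unit residual variance supplies variety means and their covariances. These covariances are summarized as quasi-variances q, whose pairwise sums approximate the variances of differences. A REML fit to the means, with random varieties and weights 1/q, then supplies the genetic variance. Soaring q at either end of the order signals underestimation, which discarding entries cannot cure.

The replication guidelines rest on simulations of a normal trait in one environment, and no general correction factor is available. Before distributing seed, simulate the proposed layout with generous genetic SDs, rank the values, run both stages, and record bias and failed fits.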